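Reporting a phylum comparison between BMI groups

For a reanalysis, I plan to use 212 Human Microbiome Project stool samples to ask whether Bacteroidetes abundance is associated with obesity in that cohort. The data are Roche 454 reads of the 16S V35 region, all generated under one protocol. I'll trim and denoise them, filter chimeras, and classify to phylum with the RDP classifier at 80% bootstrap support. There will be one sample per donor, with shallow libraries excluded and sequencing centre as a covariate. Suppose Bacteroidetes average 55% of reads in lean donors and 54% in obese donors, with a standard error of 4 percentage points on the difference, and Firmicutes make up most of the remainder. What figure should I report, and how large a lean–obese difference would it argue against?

Your standard error sets what this comparison can say. The obese-minus-lean difference is −1 percentage point, and 1.96 standard errors is about 8 points on either side. That precision is believable for 212 donors, given how widely Bacteroidetes varies between people and that obese donors are a minority of this cohort.

One thing to consider is that read fractions differ from cell fractions. Lysis efficiency, V35 primer matching and 16S copy number can all shift the balance between Bacteroidetes and Firmicutes. With one protocol, however, those biases apply to both groups, and you have adjusted for centre. To hide a large difference, they would have to act quite differently by BMI or push the readings towards a floor or ceiling. You have no reason to expect the former, and at 55% you are far from the latter. Stating the result as a share of reads covers this.

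The other consideration is who was recruited. The HMP enrolled screened, healthy young adults and excluded BMIs above about 35, so your obese group represents mild obesity. That limits extrapolation to severe obesity or metabolic disease, but it doesn't undermine a question about this cohort.

I would report that Bacteroidetes made up 55% of reads in lean donors and 54% in obese donors, a difference of −1 percentage point (95% confidence interval about −9 to +7, p ≈ 0.8), with no evidence of an association. Use the centre-adjusted estimate if it differs from the raw one, and give both group sizes. The result argues against a deficit in obese donors larger than about 9 points, or an excess larger than about 7. A shift of 15 to 20 points is clearly incompatible with these data, whereas one of 5 points remains possible.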